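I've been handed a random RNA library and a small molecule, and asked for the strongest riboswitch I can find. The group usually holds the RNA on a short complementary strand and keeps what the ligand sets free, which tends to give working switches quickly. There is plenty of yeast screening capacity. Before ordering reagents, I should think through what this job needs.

Only my best clone counts, and Capture-SELEX could discard it: RNAs whose folds hide the docking sequence never attach. So I'll also select half the library on a ligand column, separately, for about ten rounds. When capture hits become repetitive, I'll screen late column pools clone by clone, even if they seem dead, comparing normalised expression without and with ligand. Catching a switch at frequency f takes about 3/f clones for 95% probability. How often this pays is poorly established, so I'll check whether my winners can bind the capture strand.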